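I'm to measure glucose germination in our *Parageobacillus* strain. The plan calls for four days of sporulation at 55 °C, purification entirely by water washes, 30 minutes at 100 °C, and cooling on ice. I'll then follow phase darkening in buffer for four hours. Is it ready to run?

Heating just before a functional assay makes me pause, since a delicate activity can disappear from an outwardly unchanged sample. Boiling plant digests can strip out antibody signals for certain soluble sugars, probably by precipitating attached proteins.

My equivalent would be losing the glucose response and calling the strain unresponsive. In these spores, though, that collapse to 5% or less comes when heat follows ethanol. Either treatment alone activates them.

This crop will be cleaned with nothing but water, so heat is its only activation. Leaving it out would give me unresponsive spores.

I'll go ahead as written: heat, cool, incubate at 55 °C with and without 100 mM glucose, and score 100–150 spores at zero and four hours.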